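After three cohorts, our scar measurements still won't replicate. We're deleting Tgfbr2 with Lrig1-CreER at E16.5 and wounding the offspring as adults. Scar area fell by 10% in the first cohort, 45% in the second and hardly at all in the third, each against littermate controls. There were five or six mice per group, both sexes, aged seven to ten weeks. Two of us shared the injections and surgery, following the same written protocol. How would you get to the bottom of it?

My best bet is a modest effect buried in noise, with hair cycle the first suspect. Seven to ten weeks is mostly telogen, but older mice can enter anagen, which changes healing, and the sexes differ in timing and dermal thickness. With five or six per group, a true 20% reduction could easily give all three results.

Before breeding more, have one person remeasure every scar blind, using wound-centre sections. Plot each mouse by sex, age, surgeon, injector and hair stage in the adjacent skin. Then analyse the cohorts together, accounting for sex and litter, and see whether their effects really differ.

Next, check deletion, since plug timing and tamoxifen delivery vary between pregnancies. Sparse induction hits mainly dermal papillae and arrector pili, while efficient induction can also reach the reticular fibroblasts that make much of the scar. Use recombined-allele qPCR on upper and lower dermis dissected separately from unwounded skin, supported by pSmad2 staining. Better or deeper deletion in cohort two would point to induction. Check the epidermis too, because Lrig1-CreER also acts there.

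If results track the operator, watch each other work, particularly wound position and skin stretching.

Then run one cohort powered for a 20% reduction, about 25 per genotype if your SD is 25% of the mean. Dose dams by weight, wound at seven to eight weeks in pink telogen skin, balance the sexes and use one blinded surgeon. If deletion is good and the difference disappears, any effect is probably small.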